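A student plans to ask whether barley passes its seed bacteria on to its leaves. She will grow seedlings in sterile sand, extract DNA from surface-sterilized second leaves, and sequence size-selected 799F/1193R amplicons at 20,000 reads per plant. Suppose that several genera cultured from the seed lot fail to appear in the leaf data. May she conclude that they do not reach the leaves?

The claim is one of absence, made about a trace component of a mixture. Such a claim is only as strong as the search, and a detector kept busy by the bulk material searches much less thoroughly than its total output implies.

Leaf cells contain many chloroplast and mitochondrial genomes, whose rRNA genes resemble those of bacteria. If these took 95% of her reads, 1,000 would remain, and a genus making up one thousandth of the community would be missed about a third of the time. She would underestimate transmission.

For barley this is only a suspicion. Outcomes vary among laboratories and tissues: chloroplast-discriminating V5–V7 primers with size selection can all but abolish host reads in poplar and olive, yet leave upwards of 90% in tomato galls. She should therefore sequence a few leaf extracts first and assign every read to its source.

If few are barley, her protocol stands. Otherwise she should add blocking oligos to the first PCR, each matching a barley organelle rRNA gene and made unextendable by a 3′ C3 spacer. The pilot decides which to order, since a mitochondrial blocker alone can suffice in wheat leaves, while galls benefit from blocking both organelles. She should confirm by alignment that the oligos match her seed genera poorly, then sequence three extracts with and without them, plus a blank, before interpreting any absence.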